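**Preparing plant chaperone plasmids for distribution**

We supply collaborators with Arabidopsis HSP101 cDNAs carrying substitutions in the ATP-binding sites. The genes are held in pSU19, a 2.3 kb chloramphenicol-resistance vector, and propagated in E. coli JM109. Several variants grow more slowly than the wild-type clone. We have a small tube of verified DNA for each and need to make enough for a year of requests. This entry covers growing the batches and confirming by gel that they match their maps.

Most people would first grow everything at 25 to 40 µg/ml chloramphenicol and sequence the cDNA. That can pass an altered plasmid. With a burdensome insert, those doses can select for the host element IS10 landing about 50 bp before the cat start codon, where it probably raises resistance. The cDNA is untouched, but the plasmid gains 1.3 kb.

1. **Transform and grow at about 10 µg/ml, in agar and broth alike.** This is the main precaution, because it lessens the advantage of the enlarged form. Check that plain JM109 is suppressed, and increase the dose only enough to achieve that.
2. **Reserve some original DNA and scale up with few transfers.** Each passage lets altered plasmids spread. Consider a verified IS10-free host, since JM109 can carry the element without its genotype saying so.
3. **Release the cDNA with enzymes that do not cut IS10, and size both pieces.** A vector band of 3.6 kb instead of 2.3 kb is the warning sign. Both together mean a mixed batch.
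4. **Amplify across the cat promoter in suspect batches and sequence the product.** IS10 between 9 bp direct repeats confirms the cause.
5. **Test the dose before regular production.** Carry cultures at 10 and 40 µg/ml through six daily 1:1000 dilutions. Compare each day's miniprep with the reserved DNA and a stable control plasmid to see whether the backbone changes.
6. **Remake affected batches from an unaffected clone at the low dose.** Reducing the antibiotic afterwards will not remove an insertion.
7. **Approve each variant individually.** One amino acid change can make a stable construct susceptible.

The dose advice rests on few comparisons, and applying it to these plant genes is an extrapolation that step 5 lets you check. Many constructs are unaffected, and ordinary insert deletions remain possible.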